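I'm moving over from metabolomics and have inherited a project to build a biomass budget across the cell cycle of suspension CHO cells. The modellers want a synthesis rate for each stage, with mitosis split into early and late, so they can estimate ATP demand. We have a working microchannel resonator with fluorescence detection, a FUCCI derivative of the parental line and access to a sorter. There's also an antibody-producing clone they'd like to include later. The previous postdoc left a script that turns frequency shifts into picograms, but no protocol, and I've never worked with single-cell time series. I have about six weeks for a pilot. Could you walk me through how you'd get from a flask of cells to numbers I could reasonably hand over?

I'd follow single cells through division on the resonator for net growth rates, then measure protein synthesis separately. The resonator sees synthesis minus degradation and secretion, plus any change in solutes, whereas ATP demand depends on gross synthesis.

Spend the first week checking the script against polystyrene beads of certified size, using your medium's density. Keep cultures exponential, around 0.3 to 1.5 million cells per mL, and measure doubling time. Repeatedly weigh one bead for several hours to establish noise and drift.

In weeks two to four, pass individual cells back and forth through the resonator about once a minute, in conditioned medium at 37 °C with stable pH. Aim for 15 to 20 divisions, mixing a few full cycles with shorter runs starting from bright green cells. Growth should match the flask's. Avoid drug synchronisation, which distorts it.

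FUCCI marks G1 and S entry, and the abrupt loss of green geminin signal marks roughly anaphase onset. Align traces there and call what follows late mitosis. It won't mark mitotic entry or separate S from G2, so estimate those durations by time-lapse imaging and EdU with DNA staining. Fit straight lines to unsmoothed data within each stage, divide by mass, and bootstrap across cells.

Early mitosis will be least certain because it is brief and the cells swell, which can add solute mass that looks like synthesis. CHO may not show this, but if the rate exceeds late G2's, repeat with the swelling inhibitor EIPA, starting at 10 µM one to four hours before mitosis. Use the inhibited rate if swelling falls (check by volume) while G2 growth and translation hold. Otherwise, flag the excess as unresolved.

In week five, give three independent cultures a 10 minute O-propargyl-puromycin pulse, with a cycloheximide control and an EIPA arm if you used it. Stage by DNA content, phospho-histone H3 and cyclin B1, which falls before anaphase. Scale these relative rates to a bulk labelled amino acid measurement, where your metabolomics will help. Sorted fractions can supply interphase protein, RNA and lipid content.

Use week six to hand over each stage's duration, net growth and protein synthesis, with uncertainties. Dry mass is roughly 3.5 to 4 times buoyant mass, and translation costs at least four ATP equivalents per residue. Leave the producer until later, when it will need its own secretion rate.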